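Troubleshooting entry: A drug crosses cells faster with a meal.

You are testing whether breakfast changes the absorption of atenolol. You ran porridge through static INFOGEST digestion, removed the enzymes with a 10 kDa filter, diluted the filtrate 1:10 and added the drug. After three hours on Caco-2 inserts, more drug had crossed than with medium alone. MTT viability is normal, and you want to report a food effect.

Reporting enhanced absorption could mistake leakage for a food effect. At 1:10, 10 kDa filtrates can sharply lower transepithelial electrical resistance (TEER) despite normal MTT readings.

Repeat with a 3 kDa filter, which generally preserves the barrier at 1:10. Tolerance of 1:5 varies by meal. Measure TEER before and after exposure, and divide the treated after/before ratio by the medium-only ratio. Require at least 0.80, with viability at least 80% of control, or dilute further. Findings differ between laboratories, so confirm this on your own inserts before measuring transport.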